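Read the plate hastily, and you would say the parasites survived. When certain plant flavonols are tested against red fluorescent parasites inside macrophages, background light rises with dose and hides the killing. The probable source is compound retained in the cells, although flavonols glow mainly green. A channel reports whatever light reaches it, regardless of its name.

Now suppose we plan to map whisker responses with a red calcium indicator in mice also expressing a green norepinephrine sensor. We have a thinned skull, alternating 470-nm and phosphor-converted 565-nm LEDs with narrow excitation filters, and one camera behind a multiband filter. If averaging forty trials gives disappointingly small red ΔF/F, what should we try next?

Our red indicator, like those parasites, shares its detector with a nominally green neighbour. Any light from that neighbour enlarges baseline F, making the cortex seem less responsive however many trials we average.

How could it be excited? Here you need a hardware fact: these 565-nm LEDs also emit near 425 nm, where a narrow filter may no longer block. So although the parasite assay needs another readout, we can repair ours.

Put a 450-nm longpass in that LED's path. Compare a green-only specimen before and after, looking for more dimming than normal filter loss explains. If you find it, record the maps again with the longpass before interpreting their amplitudes.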